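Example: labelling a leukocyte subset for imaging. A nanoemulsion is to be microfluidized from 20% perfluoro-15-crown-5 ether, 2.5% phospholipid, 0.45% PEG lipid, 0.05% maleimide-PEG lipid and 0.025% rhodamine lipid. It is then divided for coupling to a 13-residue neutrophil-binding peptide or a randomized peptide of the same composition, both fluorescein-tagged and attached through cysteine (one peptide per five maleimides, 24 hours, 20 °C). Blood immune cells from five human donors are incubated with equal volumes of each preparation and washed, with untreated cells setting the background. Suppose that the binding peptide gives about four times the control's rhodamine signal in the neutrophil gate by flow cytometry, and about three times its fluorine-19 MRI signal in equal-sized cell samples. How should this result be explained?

I'm looking at coupling and fluorescence methods familiar from liposomes, so I ask whether they carry over to a perfluorocarbon droplet. They need an accessible lipid surface and a dye that stays with the particle. These droplets have a phospholipid coat with PEG-linked maleimides, so the cysteine coupling should work normally. Both preparations also come from one emulsion, so equal volumes should supply essentially equal rhodamine and fluorine.

The assumption I trust least is that the dye represents the cargo. Rhodamine sits in the lipid, while the fluorine sits in a separate core, and such emulsions can contain liposomes with no perfluorocarbon. Dye transfer, empty vesicles or fluorescein spillover could therefore brighten cells without delivering any core. To explain the result, however, they would have to account for the MRI increase too, and none can. Cells have practically no fluorine-19 MRI background, so the threefold signal means more perfluorocarbon stayed with the washed cells.

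I also wonder about nonspecific capture, since neutrophils and monocytes are phagocytes and four-fifths of the maleimides receive no peptide. Those spare groups will partly hydrolyse over 24 hours, and any survivors are present in both preparations. The control also shares the PEG coat, fluorescein and amino acid composition. Nonspecific uptake can explain its baseline signal, but a severalfold difference would require something like marked aggregation of only one preparation, and nothing here suggests that.

I read this as sequence-dependent targeting of the nanoemulsion to neutrophils, with real delivery of its fluorinated core. Fourfold and threefold agree well for two methods with different backgrounds, particularly if the MRI samples include other leukocytes that take up both preparations. The measurements do not separate surface-bound from internalized droplets, but either counts as successful labelling in this experiment.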